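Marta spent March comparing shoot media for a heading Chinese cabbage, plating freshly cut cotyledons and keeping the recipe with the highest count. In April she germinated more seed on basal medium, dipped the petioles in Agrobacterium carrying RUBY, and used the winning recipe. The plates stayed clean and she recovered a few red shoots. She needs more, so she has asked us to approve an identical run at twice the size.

Before scaling up, Marta should protect regeneration, which infection can cut by about half. She should germinate the seed on 50 µM tenoxicam and omit it thereafter, since it does not help during co-cultivation or shoot induction. Roughly 40% more total shoots is plausible, although the evidence is slim and she should include a solvent control. Her March recipe also needs revisiting, because it was chosen on uninfected tissue and infected explants can need more auxin. She should hold cytokinin steady and compare her current NAA with several higher concentrations on inoculated explants.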